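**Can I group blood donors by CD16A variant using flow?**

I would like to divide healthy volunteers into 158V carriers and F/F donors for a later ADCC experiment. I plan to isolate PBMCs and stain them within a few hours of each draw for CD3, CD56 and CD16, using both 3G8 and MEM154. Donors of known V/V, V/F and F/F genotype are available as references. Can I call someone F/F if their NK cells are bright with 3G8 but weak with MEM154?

**Best answer**

Yes, that is the usual reading, and it suits your samples.

The same reading goes wrong on plasmid-transfected NK-92 cells. There MEM154 stains weakly even when the receptor is 158V, probably because the cells carry too little of it, and the variant has to come from sequencing. You are staining fresh primary NK cells, which can be roughly ten to a hundred times brighter for CD16. On those, MEM154 can clearly distinguish donor genotypes.

I would run it like this.

1. Titrate both antibodies on fresh cells from your reference donors, then keep concentrations and instrument settings fixed.
2. Process each sample promptly and in the same way.
3. Split it into separate tubes for 3G8, MEM154 and their isotype controls, so that the two CD16 antibodies cannot interfere with each other. Include CD3, CD56 and a viability dye in every tube.
4. Gate on live, single lymphocytes and then on CD3-negative, CD56-dim cells. This is the main CD16-bright NK population.
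5. Confirm strong 3G8 staining. That antibody recognizes both variants, so it shows that there is receptor to be typed.
6. Record the median MEM154 fluorescence in the same population, and compare it with your references. Set the boundary between the F/F and V/F references, since heterozygotes are the carriers that will lie closest to it.
7. Include reference samples whenever you change antibody lot or instrument settings.

As with any typing assay, repeat or genotype the occasional sample that falls on the boundary or has unusually low CD16. You do not need to sequence everyone to make these two groups.

Go ahead with your panel. Call donors with clear MEM154 staining V carriers, and call those who are 3G8-bright but match your F/F reference with MEM154 F/F.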